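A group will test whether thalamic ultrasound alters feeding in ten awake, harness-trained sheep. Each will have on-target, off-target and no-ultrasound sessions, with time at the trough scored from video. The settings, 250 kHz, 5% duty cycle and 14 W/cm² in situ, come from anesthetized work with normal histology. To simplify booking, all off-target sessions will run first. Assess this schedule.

Model answer: The schedule treats a dose as settled although it has only been given to unconscious animals. Intact tissue says little about what an alert animal will put up with, so such a dose may have to change once sessions begin.

Here it probably will. For unknown reasons, most awake sheep respond to this intensity with head shaking or sudden movement, despite harness training. Interrupted meals could pass for reduced appetite, and lowering the output midway would leave the completed controls unmatched.

Book a titration day first. Give each sheep ten-second test sonications, reducing the intensity until it no longer reacts, typically at about 5 W/cm² in situ. Use that animal's value for both targets, and randomize all three session types. Motor suppression remains detectable at this level, but an effect on feeding has yet to be shown.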